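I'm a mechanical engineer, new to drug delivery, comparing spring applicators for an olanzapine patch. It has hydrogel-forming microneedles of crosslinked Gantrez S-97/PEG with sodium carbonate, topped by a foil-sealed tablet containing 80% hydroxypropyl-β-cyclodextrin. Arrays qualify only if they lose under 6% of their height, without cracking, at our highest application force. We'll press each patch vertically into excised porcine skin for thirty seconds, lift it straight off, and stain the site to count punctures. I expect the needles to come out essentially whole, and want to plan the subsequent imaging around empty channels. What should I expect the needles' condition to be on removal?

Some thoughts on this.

The needles could be lost by dissolving, by softening and tearing, or by fracturing. Dissolution is unlikely because Gantrez and PEG form an ester-crosslinked network that swells in water. Sodium carbonate reduces crosslinking and increases swelling, which could matter after hours of wear. Thirty seconds in excised skin, however, should allow only slight hydration, too little to anchor the tips or seriously weaken their bases.

The tablet is the next candidate. Hydroxypropyl-β-cyclodextrin is very soluble, and a concentrated solution could alter the hydration and mechanics of the gel beneath it. Here the tablet is sealed in foil, and there is scarcely time for fluid to cross the baseplate anyway, so neither it nor the olanzapine has a plausible route to affect the needles.

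That leaves mechanical damage. The arrays have already qualified at the highest application force, with under 6% height loss and no cracking. A spring can load them faster than a compression test does, so an occasional chipped tip is possible, but skin is compliant, and vertical insertion with straight removal minimizes the bending that most readily snaps needles.

The needles should therefore very probably come out essentially whole and attached to the baseplate, perhaps slightly blunted or swollen at the tips. Imaging can be planned around empty channels, which will be smaller than the needles because skin recoils, and the applicator comparison can go ahead as designed.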